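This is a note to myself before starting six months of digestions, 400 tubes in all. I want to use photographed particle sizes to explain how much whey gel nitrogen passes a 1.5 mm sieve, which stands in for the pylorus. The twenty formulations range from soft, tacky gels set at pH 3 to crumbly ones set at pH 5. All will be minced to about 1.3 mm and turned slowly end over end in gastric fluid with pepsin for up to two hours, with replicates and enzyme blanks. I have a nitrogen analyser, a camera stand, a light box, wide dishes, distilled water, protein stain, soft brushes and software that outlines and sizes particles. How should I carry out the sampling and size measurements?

My first instinct is to tip each digest into water, stain it, brush the pieces apart and let the software measure clean outlines. That assumes the separate pieces are the objects that meet the sieve, and I have no evidence that they are.

Everything starts at about 1.3 mm, already below the 1.5 mm opening. Substantial retention would therefore need awkward shapes, swelling or sticking together. Mincing will leave some oversized pieces, but ordinary photographs would capture those. Swelling matters because a gain of only about 15% in width reaches the opening, and distilled water could change it by altering pH and ionic strength. That argues for keeping the particles in their own fluid.

Sticking could do more damage to my explanation. Slow tumbling brings tacky pH 3 pieces together repeatedly with little force to separate them, while crumbly pH 5 pieces may stay apart. The soft gels could then be retained as lumps. If I brushed those apart, I would record small particles beside low nitrogen passage and might wrongly blame pepsin resistance, with the error tracking formulation. Pepsin could instead strip the sticky surfaces, and soft lumps might squeeze through, but I think clumping is likely enough that I must preserve it.

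I will use a whole tube for each time point, since a pipette would select against lumps. I will pour it gently into a wide dish on the light box and photograph it promptly with a scale, in its own fluid, without water, stain or brushing. Each cohering clump will count as one object, with automatic splitting switched off. To distinguish clumps from pieces that merely touch, I will rock the dish once and take another frame to see what moves together.

Those same contents will go straight onto the sieve with a fixed drainage time, and I will measure passing and retained nitrogen, correcting for enzyme blanks. The size measure I will relate to retention is the share of projected area in intact objects wider than 1.5 mm.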